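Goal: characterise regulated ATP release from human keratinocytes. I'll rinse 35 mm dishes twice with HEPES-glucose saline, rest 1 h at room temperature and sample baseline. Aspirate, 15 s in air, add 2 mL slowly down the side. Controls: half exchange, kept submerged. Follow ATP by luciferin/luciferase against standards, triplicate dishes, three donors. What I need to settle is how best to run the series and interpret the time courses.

Replacing the bath is usually treated as neutral handling, which assumes that cells ignore being briefly uncovered. Keratinocytes are sensory barrier cells that release ATP readily when disturbed, so here the exchange is itself a stimulus. The hour's rest and submerged control suit that purpose. However, complete aspiration also drags a meniscus across the cells and produces more shear than a half exchange. Slow addition limits this, but the difference between groups strictly represents passage through an air interface, including its mechanical effects.

Cell damage is a second consideration. Cytoplasmic ATP is millimolar, so a million cells of roughly 2 pL each hold several nanomoles. Rupture of just 1% would give a few tens of nanomolar in 2 mL. Fifteen seconds should leave a protective liquid film, making widespread injury unlikely, but a small damaged patch could matter. Propidium iodide staining after recovery is more sensitive to this than bulk LDH release.

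The assay also reports release minus breakdown, because keratinocytes carry ectonucleotidases. Over tens of minutes this can shape the curve considerably, although it is unlikely to conceal an early rise.

The series can proceed as planned, with a rise over the first few minutes and a subsequent decline expected after air exposure, and a much smaller response in submerged controls. Keep confluence, temperature and calcium constant, since low calcium opens hemichannels. Take small aliquots away from the monolayer at about 0.5, 1, 2, 5, 10, 20 and 30 minutes, and prepare standards in the same saline. Correct for withdrawn volume and for the half of baseline ATP retained in controls, and measure clearance with an ATP spike in parallel dishes. Report peak and initial rise as net ATP accumulation per cell for each donor. Calling the release regulated additionally requires intact cells and suppression by a channel or exocytosis inhibitor checked for luciferase interference.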